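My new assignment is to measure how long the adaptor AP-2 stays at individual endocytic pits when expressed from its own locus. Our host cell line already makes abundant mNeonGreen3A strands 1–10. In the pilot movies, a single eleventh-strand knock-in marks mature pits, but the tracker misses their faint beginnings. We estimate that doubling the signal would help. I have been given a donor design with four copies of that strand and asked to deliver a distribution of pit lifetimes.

I need to cut the closing aspartate and two methionines from each repeat before this donor is ordered. Left whole, four strands would fall well short of doubling the signal, probably because they adhere to each other and escape complementation. I would still detect pits late and underestimate their lifetimes.

My candidates will retain positions 1–13 and the glycine-serine spacers, gain one or two terminal aspartates, and carry either tyrosine or the original phenylalanine at position 12. As the mechanism is uncertain and single tags can mask the fault, I'll screen four-copy H2B fusions against the native array.

That takes a transient transfection with equal total DNA, a fourfold excess of marked large-fragment plasmid, and a reference fluorophore on each tag's transcript. I'll rank by median green-to-reference ratio in marker-positive cells, with single tags and intact protein as benchmarks.

Roughly double is a realistic hope. The winner must also keep its emission spectrum and stay free of aggregates, which my tracker could mistake for pits. Then I can make the knock-in, check that early pits are detectable, and measure lifetimes.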